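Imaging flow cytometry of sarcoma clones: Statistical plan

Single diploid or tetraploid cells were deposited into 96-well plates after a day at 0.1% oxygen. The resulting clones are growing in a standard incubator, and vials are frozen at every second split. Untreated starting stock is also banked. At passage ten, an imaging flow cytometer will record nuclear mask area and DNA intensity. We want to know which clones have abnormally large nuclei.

Set the size gate using diploid clones derived from untreated stock and grown to passage ten. A diploid founder does not guarantee normal descendants: after severe hypoxia, nuclei may enlarge passages later, and a gate drawn on those clones could pass tetraploid-sized nuclei as normal.

For every clone, report median log2(area / untreated diploid median), the percentage above the untreated 95th percentile, and current DNA content. Support for delayed enlargement is limited, so compare early and late vials to see which clones changed, and verify that the untreated clones held steady.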